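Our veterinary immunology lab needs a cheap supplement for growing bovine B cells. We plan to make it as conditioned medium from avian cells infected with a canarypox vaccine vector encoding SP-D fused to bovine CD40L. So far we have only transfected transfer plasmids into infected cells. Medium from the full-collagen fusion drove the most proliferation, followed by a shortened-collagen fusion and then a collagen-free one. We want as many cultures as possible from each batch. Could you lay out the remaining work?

The most useful thing you can do is carry a collagen-free design through to a finished virus beside your favourite. The number of cultures a batch supports depends on both the protein's potency and the amount secreted. Transfection can misjudge the amount, because a collagen-containing fusion that performs well there may be scarce when expressed from the genome. Keeping the promoter and cells constant does not protect you.

First, try all three scaffolds with and without a flexible linker joining the coiled coil to CD40L, since this may lift the collagen-free version. Leave the N-terminal peptide and coiled coil in place so that it can still oligomerise. Freeze some medium from every transfection.

Next, pick two or three active designs with different structures, reserving a place for the best one lacking collagen, whatever its rank. Start all the recombinants together.

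Once the stocks are sequenced and titred, infect parallel flasks of your production cells at a common multiplicity and collect them at the same hour. Test serial dilutions on B cells, including the thawed transfection samples. Define activity as the dilution factor that produces a set amount of proliferation on the rising part of the curve. Calculate the activity ratio between designs for each source of medium to see whether the order has changed.

Then immunoblot reduced samples with an antibody to the shared CD40L portion. Little protein means that yield is the problem. Plenty of protein with little proliferation suggests faulty assembly or function. Unreduced samples give only a partial view of assembly, because they reveal just the multimers held by disulfides.

Finally, repeat the infections, check that growth in avian cells matches the empty vector, and adopt the virus whose medium goes furthest. This precaution rests on a single fusion partner in Copenhagen vaccinia and is untested in canarypox, so keep the full-collagen design if its recombinant wins.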